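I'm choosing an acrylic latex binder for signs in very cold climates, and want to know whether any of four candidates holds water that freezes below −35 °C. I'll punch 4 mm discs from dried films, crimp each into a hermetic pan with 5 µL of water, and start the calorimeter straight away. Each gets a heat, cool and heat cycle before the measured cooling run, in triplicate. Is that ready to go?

You would be passing a candidate because something failed to show up soon after the test began. That is risky whenever the thing develops gradually, since "not yet" reads exactly like "never". Veterinary laboratories have this trouble when typing Campylobacter fetus by hydrogen sulfide production. Slow producers leave the test strip unblackened at three days and get labelled as nonproducers, although most are positive by five.

Your test strip is the cold freezing peak. In freshly wetted acrylic films it can be missing altogether, even after cycling, probably because too little water has worked its way inside. Total bound water can also run some 15–50% low. All three replicates could therefore clear a binder that, after prolonged wetting, holds just the water you care about.

Add a week of immersion before anything goes into a pan. Use discs of equal thickness and annealing history, record their dry masses, and keep them in plenty of deionized water for seven days, weighing companions daily to see whether uptake levels off. Then seal the soaked discs and run your cycle at 5 °C/min between −60 and 60 °C. Inspect the cooling curve from −40 to −50 °C, and give any candidate that is blank there a longer soak before you clear it.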